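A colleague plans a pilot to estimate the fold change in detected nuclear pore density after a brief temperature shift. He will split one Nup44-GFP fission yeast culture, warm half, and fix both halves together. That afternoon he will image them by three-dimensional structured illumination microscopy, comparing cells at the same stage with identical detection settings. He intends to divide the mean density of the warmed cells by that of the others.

The calculation is sound. Pore comparisons of this kind become misleading when groups carry different tagged nucleoporins, which give different baseline counts, or when a control is borrowed from another experiment. Here both samples share a strain and a session, so neither concern applies.

He should divide each nucleus's count by its surface area, average within each half, and take warmed over unwarmed. Scaling every value to the control mean beforehand would divide the numerator and denominator by the same number, leaving precisely the same fold change. There is also no second marker to calibrate.

The result describes detected pores in this pilot, as he intends. The microscope misses some pores, increasingly so when they are dense. Before interpreting a change as a gain or loss of actual pores, he should compare it with total nuclear fluorescence per area in the unreconstructed stacks, which requires no extra imaging. I recommend running the pilot as written and using the simple ratio of raw densities.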